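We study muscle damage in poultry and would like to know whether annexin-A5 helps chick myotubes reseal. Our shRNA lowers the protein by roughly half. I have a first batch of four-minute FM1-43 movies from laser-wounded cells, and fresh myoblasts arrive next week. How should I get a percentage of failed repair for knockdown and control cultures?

A quick count of obvious dye failures could understate the defect, since perhaps half your knockdown traces may be ambiguous, including some from dying cells. Plate next week's myoblasts on gridded dishes, adding shRNA after differentiation begins so that depletion is less likely to prevent fusion. Map each target before wounding and look for it an hour afterward. Report the percentage of all wounded cells that have vanished. Laboratories disagree on how well this works, so confirm in chick cultures that unwounded cells remain and attached targets pass a viability stain.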